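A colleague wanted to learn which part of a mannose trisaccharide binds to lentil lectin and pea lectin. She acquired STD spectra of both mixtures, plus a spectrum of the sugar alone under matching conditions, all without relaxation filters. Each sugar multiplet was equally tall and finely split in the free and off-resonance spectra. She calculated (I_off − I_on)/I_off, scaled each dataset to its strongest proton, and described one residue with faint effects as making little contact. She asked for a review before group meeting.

Her analysis is sound. Faint STD becomes misleading when binding selectively broadens a residue's signals until they can barely be measured. Such a residue is probably involved, and that protein's percentage map should be replaced by a qualitative account of broadening and STD.

Here, every multiplet retains its height and fine structure with both lectins, which rules out that problem. The faint effects come from fully visible protons and can be read in the normal way. She should keep both normalized maps and present the comparison as planned.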